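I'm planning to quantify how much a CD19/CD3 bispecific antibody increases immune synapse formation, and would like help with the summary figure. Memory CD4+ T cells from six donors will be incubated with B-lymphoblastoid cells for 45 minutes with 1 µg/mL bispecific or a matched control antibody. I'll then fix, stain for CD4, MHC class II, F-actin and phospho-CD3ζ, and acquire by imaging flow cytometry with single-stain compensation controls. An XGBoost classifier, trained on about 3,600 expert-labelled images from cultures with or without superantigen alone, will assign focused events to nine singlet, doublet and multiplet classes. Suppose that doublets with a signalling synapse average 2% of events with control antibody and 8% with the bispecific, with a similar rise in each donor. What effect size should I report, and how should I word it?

What I need to know is whether a classifier taught on superantigen synapses will recognise bispecific ones. It relies on CD4 and MHC class II to identify the two cells, on shape to establish contact, and on actin and phospho-CD3ζ at the interface to identify a signalling synapse. The cell types and stains are the same here. The bispecific binds CD19 and the outside of CD3, so it should not mask CD4, MHC class II or the intracellular phospho-epitope, and it triggers the same ζ phosphorylation and actin remodelling.

One property could differ. Superantigen engages MHC class II directly, whereas the bispecific bypasses it, so MHC class II may concentrate less at the contact. If the classifier leans on that feature, it could miss some real synapses. But the B cell will still be brightly outlined and the defining phospho-CD3ζ signal should remain, so I would expect at most a modest undercount, which would make the effect conservative.

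Could errors instead create the rise? An extra 6% of all events would have to be wrongly called signalling synapses. The obvious candidates are cells tethered by the antibody without signalling, but those lack interfacial phospho-CD3ζ, and the training cultures without superantigen supply examples of contacts without signalling. Error on that scale seems unlikely, particularly with an agent whose mechanism is to trigger CD3 at the contact. A small expert-labelled sample from each arm would document the accuracy.

I would report a fourfold increase, or 6 percentage points, and plot the six donors as paired points, with a confidence interval from their log ratios. My wording would be: "The CD19/CD3 bispecific increased the frequency of T–B doublets classified as having a signalling synapse from 2% to 8% of focused events at 45 minutes, a fourfold increase over control antibody, with a similar rise in all six donors."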